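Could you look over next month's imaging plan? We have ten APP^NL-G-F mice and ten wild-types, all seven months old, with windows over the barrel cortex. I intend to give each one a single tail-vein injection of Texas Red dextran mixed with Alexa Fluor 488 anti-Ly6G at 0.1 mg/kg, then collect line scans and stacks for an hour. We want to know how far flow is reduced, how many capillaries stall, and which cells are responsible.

Stalls in this model form largely where neutrophils catch at pericyte constrictions, and they are roughly ten times rarer in wild-types. Your label may loosen those cells without depleting them, lifting flow in the mutants alone. You would then measure a partly rescued deficit, even with matched doses. I would split the injection.

1. Give dextran by itself and record resting flow. Use these scans for your headline genotype comparison.
2. Collect the stall stacks next, counting dark cells that remain stationary against the bright plasma.
3. Only then inject anti-Ly6G to see which stalled cells are neutrophils. Some may already have let go, so treat later stall numbers and durations as possibly low.
4. Rescan the original vessels over the following hour. In some mice of each genotype, substitute vehicle or an isotype antibody to track drift, and test whether the treatment effect depends on genotype.

That last step is your own check on the effect, which has little direct evidence behind it and has not appeared consistently across labs. Your baseline measurements will be valid either way.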